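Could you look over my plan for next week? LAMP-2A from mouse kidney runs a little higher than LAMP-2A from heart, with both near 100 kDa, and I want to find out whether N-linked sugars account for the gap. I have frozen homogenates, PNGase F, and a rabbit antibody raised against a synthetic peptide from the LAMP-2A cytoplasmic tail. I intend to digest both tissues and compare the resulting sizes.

The standard approach is to digest and look for convergence, and its weak point is the assumption that the antibody will still bind. With the rat clone GL2A7, mouse LAMP-2 is expected to become undetectable after PNGase F. Not every lab finds this, so check with a second antibody if you ever use that clone.

Your antibody recognizes the cytoplasmic tail. That region carries no N-glycans, so the enzyme leaves your epitope alone, and you can go ahead.

1. Prepare two equal aliquots per tissue. Denature and incubate all four alike, omitting enzyme from one of each pair.
2. Run them on a gel that resolves both the starting bands and the 40-50 kDa region, where the products should appear.
3. Confirm enzyme activity in each tissue by probing for LAMP-1 with C54H11.
4. Compare the digested LAMP-2A bands side by side.

If kidney and heart now line up, N-glycosylation explains the gap. If they remain apart, rule out incomplete digestion before considering O-glycans or other differences.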